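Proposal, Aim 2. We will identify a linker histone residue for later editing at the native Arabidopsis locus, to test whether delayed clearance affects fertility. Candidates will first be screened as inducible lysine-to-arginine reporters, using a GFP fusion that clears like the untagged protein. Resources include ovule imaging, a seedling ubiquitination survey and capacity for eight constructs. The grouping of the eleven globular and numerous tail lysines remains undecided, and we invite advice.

Review. Some will ask whether the tag disturbs turnover, but the fusion's normal clearance answers them. I am more interested in the grouping, because a screen of heavily altered molecules would be used to predict the behaviour of a minimally altered one. That prediction fails whenever the additional alterations cancel the effect being sought.

Such cancellation occurs in this histone. A reporter with every globular lysine replaced can be removed at the usual time, whereas one bearing just one of those replacements persists. Reduced stability of the block mutant is a plausible but unconfirmed reason. Screening by domain could thus reject exactly the edit that this aim requires.

Please state that no domain will be excluded on a negative block. Allocate the eight constructs to wild type, six single mutants ranked from the seedling survey, and one small set of the leading sites, with minimal change to the fold. Measure abundance against wild type before clearance and in cells that normally keep the histone, so that a poorly accumulating variant is recognised. Choose for editing a substitution that gives persistence on its own across independent lines.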